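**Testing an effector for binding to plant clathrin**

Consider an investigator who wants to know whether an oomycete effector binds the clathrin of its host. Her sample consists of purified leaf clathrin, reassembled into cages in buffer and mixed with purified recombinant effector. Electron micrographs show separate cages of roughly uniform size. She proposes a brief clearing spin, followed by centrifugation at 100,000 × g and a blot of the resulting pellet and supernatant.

The choice of fraction depends on what carries the clathrin. In extracts of infected leaves, clathrin persists on compartments as large as early endosomes. This probably explains why effectors co-purify with it chiefly from a 30,000 × g pellet, and why discarding that pellet can sacrifice most of the signal.

Here the cages were assembled from purified protein. The tube contains neither endosomes nor pathogen vesicles, so the standard sedimentation assay is appropriate.

Incubate the effector with the cages in assembly buffer, remove aggregates with a short, low-speed spin, and pellet the cages at 100,000 × g. Load equal proportions of pellet and supernatant, and confirm that the clathrin has sedimented. Calculate the fraction of effector pelleted as P/(P + S), where P and S are its signals in the pellet and supernatant. Subtract the value obtained for effector spun without cages.

Sedimentation that rises with cage concentration supports direct binding under these conditions. Whether that binding occurs during infection is a separate question.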